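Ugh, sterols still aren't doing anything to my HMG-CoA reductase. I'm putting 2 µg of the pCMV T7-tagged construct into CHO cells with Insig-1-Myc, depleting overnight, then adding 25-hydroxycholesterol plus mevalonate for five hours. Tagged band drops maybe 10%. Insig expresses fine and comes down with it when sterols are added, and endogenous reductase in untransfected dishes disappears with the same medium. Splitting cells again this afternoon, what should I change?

Cut the reductase plasmid. At 2 µg of a CMV construct you're probably saturating Insig or the machinery downstream of binding, and your endogenous control shows the sterols work.

Seed enough 60 mm dishes today to try 0.1, 0.3 and 1 µg of reductase, each with 10, 30 or 100 ng of Insig-1, with and without sterols. Pick the lowest quantifiable reductase dose, then an Insig dose that preserves the untreated band. The ratio matters, and excess Insig can also blunt degradation. Make up to 2 µg with empty vector and keep your depletion and five-hour treatment unchanged.

Load more lysate or use a membrane fraction if T7 gets faint, and confirm that 10 µM MG132 blocks any drop. If nothing responds, sequence the construct, particularly lysines 89 and 248, since mutants there bind Insig but resist degradation. If it's correct, use a promoter that is weaker in CHO or make a low-expressing stable line, since diluted pCMV can still overload individual cells.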